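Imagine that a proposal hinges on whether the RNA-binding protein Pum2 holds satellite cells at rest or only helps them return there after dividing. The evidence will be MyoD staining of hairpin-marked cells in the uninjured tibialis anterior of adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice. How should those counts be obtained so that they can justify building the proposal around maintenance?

Use tail-vein RCAS, after checking the division history of the cells it labels.

Let Q cells stay undivided during dosing and D divide, with labeling probabilities q and d. Ignoring expansion and loss, the labeled count is L = qQ + dD. The vector's preference for division means that d exceeds q, which doesn't require L to be too small. In this muscle and line, L is large enough to score a knockdown.

However, L alone cannot reveal which term dominates, and entry into quiescent cells has yet to be demonstrated. If dD dominates, extra MyoD could reflect a failed return to rest.

Continuous EdU, during dosing and several days beyond, marks the dividers. Thus the EdU-negative share of labeled cells approximates qQ/L. Mice lacking TVA reveal receptor-independent background.

Since labs obtain differing results, measure these yourself. Give titered control virus and EdU to a few mice of each genotype, and count labeled Pax7+ cells at three weeks. Test Pum2 against titer-matched scrambled virus if L is scorable, requires TVA and is mostly EdU-negative. Otherwise, base the proposal on a conditional knockout.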